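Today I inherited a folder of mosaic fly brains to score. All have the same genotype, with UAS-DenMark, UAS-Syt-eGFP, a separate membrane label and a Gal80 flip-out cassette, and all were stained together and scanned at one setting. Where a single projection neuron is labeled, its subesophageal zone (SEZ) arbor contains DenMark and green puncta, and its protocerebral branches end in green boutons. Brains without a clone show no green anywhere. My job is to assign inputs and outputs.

Both markers in the SEZ give me a reason to pause. This double reporter has been described as staining that region green with unrelated drivers, which suggests expression that needs no Gal4. The evidence is only qualitative, but a stock that behaved that way would add false output sites however sparse my labeling was.

Could that be happening here? Gal80 would not silence expression that is independent of Gal4, so I would see it whether or not a brain contained a clone. The brains without clones have the same reporter and the same handling, and they are blank. The green therefore appears only when Gal4 is released, and I have no reason to delay scoring for another cross.

I will trace each cell by its membrane label, step through the optical sections and record the puncta that sit within its branches. Where the SEZ arbor contains them, I will write that the labeling suggests input and local output there, with further output in the protocerebrum.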